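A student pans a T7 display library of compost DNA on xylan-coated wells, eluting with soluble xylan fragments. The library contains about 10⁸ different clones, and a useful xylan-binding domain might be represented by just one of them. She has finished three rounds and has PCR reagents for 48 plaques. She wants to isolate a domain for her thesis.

**1. Calculate the rounds first. How many does she need?**

Use n = log(target odds / starting odds) / log(E), where odds are fraction/(1−fraction). Assuming net enrichment E of 10–15 per round, reaching 10% takes six or seven. She should plan eight.

**2. Why not pick now?**

Her clone would be around one in 30,000 at best, so 48 plaques would almost certainly miss it.

**3. Won't multivalent display and sugar elution make enrichment faster?**

The estimate already includes both. Its evidence is thin, so she should check it by tracking a known binder diluted into insertless phage.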